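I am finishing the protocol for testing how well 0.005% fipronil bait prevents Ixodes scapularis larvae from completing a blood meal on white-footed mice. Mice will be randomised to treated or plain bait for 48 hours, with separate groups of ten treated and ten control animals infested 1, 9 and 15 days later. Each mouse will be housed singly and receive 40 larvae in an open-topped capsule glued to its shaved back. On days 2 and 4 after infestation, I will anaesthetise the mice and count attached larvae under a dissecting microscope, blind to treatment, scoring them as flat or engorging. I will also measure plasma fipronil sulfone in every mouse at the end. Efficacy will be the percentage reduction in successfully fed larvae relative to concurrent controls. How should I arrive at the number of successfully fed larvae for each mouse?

A larva that is missing on day 4 could have had either of two opposite fates. It may have died and fallen off, or it may have finished feeding and left through the open top. These larvae generally drop off replete at around three to five days, so your second count falls in the middle of their departure. A control mouse that fed thirty and a treated mouse that killed thirty could both show you a nearly empty capsule.

Subtracting day 4 from day 2 won't separate those outcomes. Larvae have to attach to take up fipronil, and a poisoned one can begin swelling before it dies. Dead larvae can also stay anchored in the skin, while a flat one may simply be slow. I would expect the most ambiguity at day 15, when lower drug levels may allow more feeding before death. Blinding protects you from biased scoring, and plasma sulfone confirms exposure, but neither tells you where a tick went.

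So you need to catch the larvae as they leave. Single housing helps, because anything recovered from a cage belongs to one mouse. Some will probably be eaten after leaving the capsule, but if that fraction is similar in both arms, it should largely cancel in the ratio. Stopping on day 4 would not cancel so neatly, since a drug that merely delayed feeding would appear to have prevented it.

I am confident that the number to use is the count of replete, detached larvae you actually recover. House each mouse on a wire floor above a shallow tray of water from the time of infestation, with a petroleum jelly barrier around the rim. Collect from the tray and capsule daily, still blind, and confirm full engorgement under the microscope. Continue through day 7, or longer if live larvae remain attached, and take the terminal blood sample afterwards at a matched time in both arms.

Each mouse's cumulative total out of 40 is then its result, with unrecovered larvae reported separately as missing. For each infestation day, efficacy is one minus the ratio of the treated mean to the control mean, multiplied by 100.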